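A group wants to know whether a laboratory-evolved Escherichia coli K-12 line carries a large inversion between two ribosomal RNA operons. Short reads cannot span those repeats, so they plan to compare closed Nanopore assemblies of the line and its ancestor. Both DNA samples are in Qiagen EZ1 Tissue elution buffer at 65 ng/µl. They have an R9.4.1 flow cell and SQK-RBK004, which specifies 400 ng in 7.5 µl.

Establishing the inversion requires enough reads spanning the operons. Each read begins with a molecule tagged by the transposase, so yield depends on enzyme activity as well as DNA mass.

A volume V of extract at concentration C delivers C × V nanograms, but also V microlitres of buffer. Considering mass alone gives V = 400/C, or 6.2 µl here. However, EZ1 buffer reportedly inhibits preparation beyond 2 µl, perhaps because of sodium azide. Extra extract could therefore mean fewer spanning reads.

One requirement must yield, and mass has room to spare, because chromosomes can close from around 125 ng. It follows that

V = min(2, 400/C) µl, and water = (7.5 − V) µl.

Each reaction thus receives 2 µl of extract and 5.5 µl of water, giving 130 ng with no cleanup needed. Aim for 50× coverage or more before comparing the junctions.

The value 2 is a reported limit with little evidence behind it. Barcoding several eluate volumes alongside bead-cleaned DNA would test it locally.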